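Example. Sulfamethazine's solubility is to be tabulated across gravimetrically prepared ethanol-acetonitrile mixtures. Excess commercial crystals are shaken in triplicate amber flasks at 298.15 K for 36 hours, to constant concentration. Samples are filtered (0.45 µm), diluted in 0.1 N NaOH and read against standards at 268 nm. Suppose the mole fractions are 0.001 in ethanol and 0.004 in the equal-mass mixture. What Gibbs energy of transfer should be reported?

Your solubility ratio gives a transfer energy only if the chemical potential of the solid cancels, which requires the same crystal phase in both flasks. Starting from the same bottle doesn't guarantee that, because a solvate or another polymorph could form during shaking and still give a constant concentration. However, ordinary crystalline sulfamethazine is a stable, high-melting solid, and nothing here points to conversion in either liquid. A 10% distortion of the ratio would shift the result by only about 0.24 kJ/mol. Powder diffraction of the damp residues would document the assumption, but I would expect it to hold.

Your samples also differ from aqueous standards by carrying organic solvent into the cuvette. The saturated solutions are roughly 17 and 70 mM, so they need dilution by several hundredfold to a few thousandfold. That leaves well under 1% of two solvents that barely absorb at 268 nm. In 0.1 N NaOH, samples and standards contain the same sulfamethazine anion in practically the same medium, so the calibration should apply equally to both.

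Finally, solute-solute interactions needn't cancel between solutions that differ fourfold in concentration. But with only one solute molecule per 250 to 1,000 molecules of polar solvent, self-association should be a small correction beside a factor of four. The difference in solvation is the very thing you want to measure.

You can therefore use ΔG = −RT ln(x in mixture/x in ethanol) = −(2.479 kJ/mol) × ln 4. Report about −3.4 kJ/mol for transfer from ethanol to the equal-mass mixture at 298.15 K, on the mole fraction scale, stating that it assumes the same solid phase and dilute-solution behaviour. The negative sign means that transfer into the mixture is favourable.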